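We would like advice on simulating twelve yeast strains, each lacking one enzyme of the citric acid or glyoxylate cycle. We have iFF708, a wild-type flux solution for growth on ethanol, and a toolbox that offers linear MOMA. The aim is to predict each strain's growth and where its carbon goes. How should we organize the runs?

Before trusting any run, repeat it in a chemically equivalent model. Pick four reactions on competing routes, multiply their coefficients by 0.01, 0.1, 10 and 100 respectively, and divide their bounds and reference fluxes by those numbers. MOMA adds up flux changes, so this rewriting reweights the routes. In your model, that can be enough to change whether a strain is called dead.

Alongside MOMA, minimize Σₘ|tₘ(mutant) − tₘ(wild type)| under steady state, bounds and the knockout. Here tₘ is an intracellular metabolite's turnover: coefficient times flux, summed over the reactions producing it, with reversible reactions split into nonnegative directions. The factors cancel in that product.

Convert back to the original units and compare the growth and flux ranges at each optimum. Movement under MOMA alone reveals dependence on notation, whereas movement in the optimal turnover distance calls for debugging. Check that no reaction fakes turnover by running both ways, and try other reasonable ethanol references. Accuracy is a separate matter, so take the turnover predictions to the bench as your hypotheses.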